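Agreement counts for little when one fault could fool every test. In mice making a long proline-arginine repeat protein, antibodies to its tag and to its repeat can both leave tissue sections blank. The protein possibly folds out of their reach. Assaying denatured extracts finds it, perhaps because that method escapes the stains' dependence on access in fixed tissue.

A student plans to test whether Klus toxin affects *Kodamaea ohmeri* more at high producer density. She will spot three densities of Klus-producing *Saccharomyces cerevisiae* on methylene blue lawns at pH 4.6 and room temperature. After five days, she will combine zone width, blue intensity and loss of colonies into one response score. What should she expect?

The score has several ingredients but only one way of detecting anything. Effects that bypass that route will register as zero however many ingredients are added.

| Role | Mouse tissue | Yeast lawn |
|---|---|---|
| Agreeing tests | Two stains | Three score components |
| Shared need | Accessible target | Death or inhibition |
| False conclusion | No protein | No response |
| Independent test | Denatured extract | Cell shape |

She may well get zeros throughout and decide that the toxin does nothing. The mouse remedy changes sample preparation, but hers must change what is measured and when.

In the one strain with evidence, Klus producers induce a late, raised white halo enriched in elongated cells, without clearing, staining or significant viability loss. Its dependence on density is unknown. She should pair each spot with an equally dense toxin-cured producer and keep reading, with every two days for two weeks as an untested starting schedule. She should then compare elongated-to-normal cell ratios beside both spots and in distant lawn, reporting shape separately from survival.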